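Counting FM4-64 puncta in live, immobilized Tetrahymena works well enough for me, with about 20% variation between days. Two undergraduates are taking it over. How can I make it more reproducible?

About 20% between days is respectable for live puncta counts, so I'd keep the assay and concentrate on preventing differences between operators. Have each student watch you and write the protocol themselves, then correct it, which catches the steps you do without thinking.

- Put numbers on the culture conditions, such as 2 to 3 × 10⁵ cells/ml at 30°C, and use single-use dye aliquots.
- Time the pulse, chase and mounting. Make each slide just before imaging and retire it after about ten minutes, since dye keeps trafficking and immobilized cells deteriorate.
- Save one acquisition preset, and choose cells in transmitted light so that brightness doesn't influence selection. Then check the dye channel for large bodies containing smaller vesicles, and keep only cells with few or none, using a fixed cutoff. These apparent phagosomes can be mistaken for endosomes and increase as slides age, especially in polyethylene oxide.
- Count with one Fiji macro on coded files. If you count by eye, provide example images showing what qualifies and which food vacuoles to exclude.
- Include the same reference strain every session, and treat days as your replicates.

Before handing over, have all three of you score the same 20 images, then independently process one split culture. The first exercise reveals scoring differences and the second reveals handling differences. Agreement within about 10% on shared images and within your usual 20% on the culture is good enough.

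When dividing the work, give each student complete experiments with controls. If one does mutants and the other wild type, an operator difference will look like a phenotype.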